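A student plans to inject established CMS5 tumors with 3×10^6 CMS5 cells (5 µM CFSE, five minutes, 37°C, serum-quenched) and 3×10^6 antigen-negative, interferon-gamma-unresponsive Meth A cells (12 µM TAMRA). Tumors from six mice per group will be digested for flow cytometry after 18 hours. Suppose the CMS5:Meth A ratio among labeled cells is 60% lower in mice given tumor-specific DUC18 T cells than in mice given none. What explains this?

Both labeled populations enter the same tumor and go through the same digestion, so their ratio largely cancels variation in injection and recovery. Differences in how the two lines survive or grow on their own also occur in mice without T cells. The 60% fall therefore depends on the DUC18 cells and is selective for the line carrying their antigen.

Could CFSE have changed how readily the CMS5 cells are killed? It would have to substantially alter antigen presentation or sensitivity to T cell attack. Five minutes at 5 µM followed by serum quenching is a mild, routine labeling procedure for cytotoxicity targets, and there is no reason to expect such a change. Any baseline dye toxicity is shared by both groups. The cells can divide only about once in 18 hours, so they will also remain bright enough to count. Labeling is not a credible explanation for a difference this large.

Meth A lacks the antigen and does not respond to interferon-gamma, making it a stable reference in a tumor containing activated T cells. Relative CMS5 survival is 0.40 of the control value, giving specific killing of (1 − 0.40) × 100.

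The result is explained by antigen-specific killing by the DUC18 T cells, which eliminated about 60% of the labeled CMS5 targets within the tumors over 18 hours.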